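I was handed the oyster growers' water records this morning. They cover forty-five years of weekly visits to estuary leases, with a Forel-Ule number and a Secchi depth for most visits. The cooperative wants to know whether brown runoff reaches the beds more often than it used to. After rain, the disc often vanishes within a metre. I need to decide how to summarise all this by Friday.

A quick tally could mistake new equipment for more runoff. If early growers owned just the Forel colours (1-11), without Ule's (12-21), their numbers would look legitimate but never say brown.

So I'll take visits with Secchi depths within about 2 m and count classes of 12 upwards, year by year. Where full-scale years predict plenty and I find almost none, I'll discard that whole period, paperwork or not. Removing only its murky visits would favour clear water. Since this is only inference, I'll also compare periods at matched transparency, lease and season.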